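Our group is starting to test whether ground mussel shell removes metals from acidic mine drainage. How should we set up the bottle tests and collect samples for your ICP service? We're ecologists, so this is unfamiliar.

Start by shaking real drainage with several shell doses and comparing dissolved metals against bottles without shell. Shell works largely by neutralizing acid, so always measure pH too.

1. Scrub, dry and grind the shell, then sieve to about 0.5 to 1 mm.
2. Soak plastic bottles overnight in 10% nitric acid and rinse with deionized water. Wear gloves and goggles.
3. Collect one batch of drainage, keep it cold and start within a day, before much iron precipitates. Preserve a starting sample as in step 6.
4. Set up 200 mL portions with 0, 1, 5 and 20 g/L shell in triplicate, plus shell in deionized water as a blank.
5. Shake for 24 hours, loosely capped to release carbon dioxide, then record pH and let settle.
6. Pass 15 mL through a 0.45 µm syringe filter into a polypropylene tube, add 0.3 mL of concentrated trace metal grade nitric acid, and refrigerate. Always filter first, because acid redissolves captured metals. Include a filtered water blank.
7. Send us labeled tubes, your target metals and rough concentrations, flagging the high calcium. Confirm sample volume when booking.

Expect iron, aluminum and copper to drop more readily than zinc or manganese. Follow up your best dose with a time course, or a flow-through column to see whether iron coatings shorten the shell's working life.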